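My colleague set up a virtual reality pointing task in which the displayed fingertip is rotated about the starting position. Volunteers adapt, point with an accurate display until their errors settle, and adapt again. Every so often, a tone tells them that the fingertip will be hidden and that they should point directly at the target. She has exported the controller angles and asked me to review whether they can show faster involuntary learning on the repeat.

Most people would begin with a paired test on the early tone trials. However, volunteers retrieve their aiming strategy rapidly on the repeat and may not fully drop it at each tone. Retaining just a tenth of an extra 20° of aiming adds 2°, which could pass for savings even if involuntary learning declined. Using identical tone schedules cannot cancel this, and her export cannot separate the two contributions.

I recommend rerunning with volunteers indicating their intended direction before every movement, always trying to land the displayed fingertip on target. She should subtract that direction from hand angle, using the same procedure in both exposures. Each should end with about ten hidden-fingertip cycles aimed straight at the target. The preceding pauses must match, since roughly a quarter of adaptation fades within a minute.

Accurate-display washout should last at least as many cycles as learning. That feedback also dampens subsequent adaptation, so she needs a group receiving matched accurate-display practice before its first rotation. She should compare relearning with that group using two-sided tests.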